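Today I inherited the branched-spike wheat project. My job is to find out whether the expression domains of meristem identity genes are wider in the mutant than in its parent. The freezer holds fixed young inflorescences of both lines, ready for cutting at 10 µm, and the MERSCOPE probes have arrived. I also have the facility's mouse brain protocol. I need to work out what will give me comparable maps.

The usual move would be to clear until the sections turn transparent, but I could wait indefinitely and reject perfectly usable wheat. Its walls probably outlast the protease and detergent. If I kept redigesting whichever line looked cloudier, I would also confound genotype with handling.

Both lines will therefore get one day of proteinase K in clearing buffer at 47 °C after hybridization and embedding. I will match their enzyme-free holds at 37 °C, within one to four days.

My real concern is background hiding the faint edge of a domain. Before adding probes, I will take 10× DAPI-channel pictures, bleach for 3–8 hours in 70% ethanol, and retake them without changing settings. I will look a third time on imaging day and give bright slides 3 extra hours. Once DAPI and PolyT have taken, dimmer background and crisp nuclei will mean I can load.

Nobody has shown these timings to be optimal, so I will compare my pictures with blank rates and control marker patterns before measuring any domain widths.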